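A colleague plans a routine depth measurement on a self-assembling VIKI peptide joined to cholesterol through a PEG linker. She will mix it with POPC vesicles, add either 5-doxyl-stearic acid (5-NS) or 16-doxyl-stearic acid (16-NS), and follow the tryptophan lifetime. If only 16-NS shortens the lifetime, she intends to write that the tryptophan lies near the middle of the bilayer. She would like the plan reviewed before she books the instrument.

A doxyl group shortens a tryptophan's lifetime when the two come close, wherever that encounter takes place. Turning this into a depth assumes that they meet at the probe's nominal position in the bilayer. With cholesterol- or tocopherol-tagged VIKI peptides and POPC, 16-NS quenches and 5-NS does not while the tryptophan remains at least partly exposed to water. The result she anticipates would therefore not support her sentence. The 16-doxyl group may bend up to the interface, though that would not explain the silence of 5-NS, or the probe may enter peptide aggregates. Neither route yields a depth.

The plan needs these changes, of which the first two matter most.

1. Titrate acrylamide, which penetrates bilayers poorly, into 5 μM peptide with and without 0.5 mM POPC vesicles. Treat untagged peptide the same way. Excite at 290 nm and fit I0/I = 1 + Ksv[Q], where I0 and I are the intensities without and with acrylamide at concentration [Q].
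2. Compare emission centers of mass for 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. Nonpolar surroundings usually shift emission blue. A red shift, with a Ksv that keeps most of its buffer value, indicates at least partial exposure, averaged over bound and free peptide.
3. Establish binding by titrating peptide into vesicles labeled with di-8-ANEPPS, alongside solvent and free-cholesterol controls. Look for a fall in the 455/525 nm excitation ratio at 670 nm emission. This shows interaction, without giving the fraction bound in the quenching samples.
4. If acrylamide and the shift disagree, titrate 16-NS into peptide without vesicles. Quenching there shows that the probe needs no bilayer to reach the tryptophan, so isolate the vesicle-bound peptide and remeasure.

She should drop the claim about the bilayer center and book time for steps 1 to 3. With the expected retained Ksv, red shift and falling ratio, she should report a membrane-interacting peptide whose tryptophan is at least partly exposed.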